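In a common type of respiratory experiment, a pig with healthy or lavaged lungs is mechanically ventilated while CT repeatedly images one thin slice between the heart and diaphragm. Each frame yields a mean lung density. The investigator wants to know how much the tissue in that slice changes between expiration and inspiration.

Most people would first subtract the two frames. To see what this measures, let z increase cranially from the plane, and write E(z) and I(z) for expiratory and inspiratory density. Subtraction gives I(0) − E(0). However, the original tissue has travelled caudally by d, so its change is I(−d) − E(0). Over short distances, I(−d) ≈ I(0) − g × d, where g is the local slope. Hence tissue change ≈ observed change − g × d.

The sign of g decides the bias. In this part of the pig, density increases towards the hila by some 3 HU/mm. A few millimetres of movement therefore imports denser lung and hides around 10 HU of the fall.

Obtain g by regressing inspiratory density on position in three simultaneous adjacent slices during ventilation, omitting large vessels and bronchi. Obtain d by deformably registering volume scans at each PEEP. Without them, report the fixed-plane fall as probably conservative.

Not every laboratory finds this gradient, and the formula awaits direct validation, so test it against tracked tissue in your volumes.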